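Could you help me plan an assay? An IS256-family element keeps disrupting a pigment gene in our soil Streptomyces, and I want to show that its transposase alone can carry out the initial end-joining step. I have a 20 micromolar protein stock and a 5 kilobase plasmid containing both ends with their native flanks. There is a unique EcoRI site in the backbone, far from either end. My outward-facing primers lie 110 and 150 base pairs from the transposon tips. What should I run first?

Use that EcoRI site before the transposase goes in. Uncut plasmid is the natural choice, but its supercoiling can make an active enzyme appear unable to join ends. This can happen even when supercoiled targets improve integration.

1. Digest the donor completely, confirm this on a gel and purify it. Make it your main substrate.
2. Run equal supercoiled donor beside it. The case for linear DNA rests on one enzyme, so yours needs its own comparison.
3. Add a no-protein tube and a linear donor with just one end.
4. Dilute the protein to below 1 micromolar, since higher concentrations risk aggregation, and sample several times.
5. After stopping, cut the supercoiled samples too, to limit PCR bias.
6. Look for a product of 110 + 150 = 260 base pairs, plus a spacer of several more.
7. Clone it and screen a few dozen colonies, as many may be spurious. Real spacers should match a donor flank.

If everything is blank, check activity by integrating precleaved ends, with their full binding sites, into supercoiled plasmid.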